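Why can a delay defeat a good method? Some proteins gather into droplets after losing their solubility tag. Arginine can dissolve these, but works less well once they have aged, so it is best added early.

Golgi-Cox staining of thawed, unfixed brain takes weeks to outline the neurons. In the warm, the tissue digests itself, probably ahead of the stain, so it is kept in ice water. Each specimen keeps altering, and protection has to come at the start.

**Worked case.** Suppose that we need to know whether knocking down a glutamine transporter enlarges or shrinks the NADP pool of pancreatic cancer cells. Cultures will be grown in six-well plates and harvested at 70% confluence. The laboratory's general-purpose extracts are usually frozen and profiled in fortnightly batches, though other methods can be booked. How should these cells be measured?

A general-purpose extract gives NADP+ and NADPH no particular protection. They are the counterparts of the fresh droplets and intact neurons, and probably break down and interconvert as they wait. Because the knockdown may change their surroundings, matched controls needn't lose the same share. An untargeted panel can thus turn a fall into a rise, though neither analogy predicts the direction.

Use targeted LC-MS on about five fresh wells per group. Stop enzymes at once with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Unlike ice water, this protection soon does harm, destroying NADPH, so after three minutes add 9 µL of 15% ammonium bicarbonate per 100 µL. Measure both forms that day, confirm similar spike recovery between groups, and weigh the total per unit protein against related metabolites before reporting it.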